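When treated wastewater effluent is membrane-filtered and cultured on RAPID'P. aeruginosa agar at 41.5 °C, roughly a quarter of presumptive Pseudomonas aeruginosa colonies (blue, green or brown) fail to regrow when restreaked directly on that agar. Almost all the failures are other organisms, so taking membrane growth at face value counts false positives.

The membrane may shield these organisms from selective agents, or neighbouring bacteria may feed them.

The usual blue or green colour rule also misleads in effluent, where most true colonies are brown-tinged and most purely blue or green ones are other organisms. Counting brown shades as well raises the share of true colonies detected from under a tenth to about 85%.

For treated effluent, count brown and restreak:

1. Incubate 0.45 µm membranes on the agar at 41.5 ± 1 °C for 21 ± 3 hours.
2. Pick the blue, green, brown and brown-tinged colonies.
3. Streak each on the same agar, at most eight per plate. Incubate as before.
4. Keep those that regrow.

Restreaking costs a day and loses very few true colonies. It cuts false positives from about a third of presumptive colonies to roughly a tenth, so still identify any isolates you store.

In swimming pond water spiked with P. aeruginosa, fewer colonies fail, but restreaking still removes most false positives. About half of the true colonies are brown, so keep counting them. To miss fewer in such samples, incubate membranes for 44 ± 4 hours in total instead of restreaking. Detection rises from about 85% to 95% with similarly few false positives. Read the membranes at 21 ± 3 hours too, because colonies can merge later. Longer incubation is no better than restreaking in effluent.

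On mPA-C, another selective agar, restreaking makes no difference, so keep the usual confirmatory identification there. If you already identify every colony, you need neither the colour rule nor the restreaking screen.

For raw sewage, rivers, naturally contaminated ponds, or other temperatures or membranes, check first. Streak 30–40 presumptive colonies on both RAPID'P. aeruginosa agar and a non-selective agar such as LB. Identify the failures and some survivors from the non-selective plates, for example by MALDI-TOF mass spectrometry. If the failures are other organisms and most survivors are P. aeruginosa, adopt restreaking. Otherwise, or if almost nothing fails, skip the screen and identify colonies from non-selective agar.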